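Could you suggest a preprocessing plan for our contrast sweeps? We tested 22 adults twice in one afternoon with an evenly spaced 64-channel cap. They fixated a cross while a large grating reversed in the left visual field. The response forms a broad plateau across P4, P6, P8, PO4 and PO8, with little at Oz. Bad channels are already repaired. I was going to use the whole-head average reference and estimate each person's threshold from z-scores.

Keep your whole-head average. It can cost sensitivity when a response peaks tightly at Oz, because a small occipital reference could then cancel shared background while sparing much of the signal. Your response is broad and lies to the right. An Oz cluster would be misplaced, and a cluster within the plateau would subtract most of the response.

Average the trial waveforms at each contrast, take the amplitude at the reversal rate, and convert it to z against nearby frequency bins. Estimate thresholds at each person's best electrode, then check agreement between the two recordings.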